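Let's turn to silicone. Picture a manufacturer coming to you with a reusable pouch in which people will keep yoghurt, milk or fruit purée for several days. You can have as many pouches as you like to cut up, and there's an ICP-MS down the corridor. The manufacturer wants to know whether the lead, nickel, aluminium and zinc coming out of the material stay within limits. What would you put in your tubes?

Put 3% acetic acid in one set and 50% ethanol in another, and let the higher result decide for each metal. Many of you would have picked acid alone, and for zinc and aluminium that usually is the tougher test. For lead and nickel, it depends on the formulation. Some polyurethanes and styrenic elastomers release upwards of a hundred times more lead into ethanol, and some rubbers fail for nickel only there. We don't know whether silicone does this, so for a pouch that will hold dairy, you measure it.

Give each liquid its own pair of pieces, fully covered, in polypropylene tubes. Allow 2 mL for every square centimetre, and remember the cut edges. Run both liquids without silicone as well, right through to the instrument. Leave everything for ten days at 40 °C, since stopping after one can hide a lead failure.

If your blanks are high or your pairs don't match, find out why and redo it. Then go metal by metal, pick the bigger result, and hold that against the limit.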